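A sensor beneath a cage floor picks up a mouse's breathing and scores regular, motionless spells as sleep. Under a sedating antihistamine it overcounts, probably because the animal spends longer resting awake. The drug then seems a better sleep aid than it is.

In brain imaging, MRI changes associated with disordered nerve fibres can be assigned to the wrong tissue feature, because disordered regions tend also to have less myelin. Both measurements respond to two things while being read as one.

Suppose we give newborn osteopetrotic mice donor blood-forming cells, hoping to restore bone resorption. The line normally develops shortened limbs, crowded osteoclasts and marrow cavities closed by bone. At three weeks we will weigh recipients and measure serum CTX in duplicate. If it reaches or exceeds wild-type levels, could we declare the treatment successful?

CTX probably has two inputs as well, with osteoclast abundance adding to the score as stillness does in the cage. A failed graft could therefore pass. Even untreated mice with barely resorbing cells can show about 2.5 times normal CTX, so this result would not establish success.

1. Do not rely on dividing by TRAcP 5b, since the defect may impair secretion of this osteoclast marker.
2. For every line, collect about six recipients, six untreated mutants and six wild-type littermates.
3. If microCT shows filled marrow cavities, use spleen precursors in all groups.
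4. Culture on bone slices with 25 ng/ml M-CSF and 50 ng/ml RANKL.
5. Judge recovery by resorbed area per osteoclast against both controls.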